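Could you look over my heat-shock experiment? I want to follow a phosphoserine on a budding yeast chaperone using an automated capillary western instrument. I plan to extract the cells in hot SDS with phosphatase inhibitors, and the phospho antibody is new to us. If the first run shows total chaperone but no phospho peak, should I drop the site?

Try a second extraction first. Cdc34 phosphoserine 97 goes undetected in hot SDS yeast extracts, even with fluoride and EDTA, but appears after glass-bead lysis. If your site is similarly affected, capillaries won't restore the signal.

Split one heat-shocked culture between your preparation and cold bead beating with inhibitors. Leave the bead sample unheated during instrument preparation too, which matters if temperature is the culprit. Compare equal protein using both antibodies. If only beads yield a peak, and it proves site-specific, run the experiment on bead lysates.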